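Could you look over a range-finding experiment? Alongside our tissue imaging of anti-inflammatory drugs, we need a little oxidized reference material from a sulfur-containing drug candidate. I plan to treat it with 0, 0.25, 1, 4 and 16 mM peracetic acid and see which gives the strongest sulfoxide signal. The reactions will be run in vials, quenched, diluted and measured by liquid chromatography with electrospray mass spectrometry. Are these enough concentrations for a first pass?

Yes, that series is a sensible first pass. Peracetic acid needs tightly spaced levels when it is sprayed with norharmane for MALDI imaging of salicylate. There it affects how the matrix crystallizes on tissue, and a gain near 5 mM becomes a loss by 10 mM. Your samples reach the instrument in solution through a column. No matrix crystals form, so that window says nothing about your reaction.

Hold the drug concentration, temperature and reaction time constant, and make sure the series spans roughly one equivalent of oxidant. Prepare replicate vials and use enough quencher for the highest dose. Include a reagent blank, and divert the early salt peak to waste.

Integrate the peaks for the parent, the sulfoxide and any sulfone, then plot each against dose. Expect the parent to decline as oxidant increases, with further oxidation to sulfone possible at a large excess. Take the dose that gives ample sulfoxide with little sulfone. Add intermediate doses afterward only if you need a cleaner product.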